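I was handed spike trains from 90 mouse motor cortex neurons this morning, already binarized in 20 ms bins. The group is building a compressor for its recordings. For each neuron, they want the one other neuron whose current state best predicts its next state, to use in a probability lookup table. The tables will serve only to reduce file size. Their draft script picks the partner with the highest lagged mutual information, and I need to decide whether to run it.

Would anticorrelated partners hurt here? They would if I were inferring excitatory synapses, because pairs in which a spike predicts silence can score highly while being mostly unconnected. I would then keep only pairs with positive correlation at the appropriate lag.

But these tables only compress files, and predictable silence saves bits too. Mutual information measures exactly the reduction in uncertainty we want, so filtering by sign could throw away useful predictors. I'll run the script as written, take each neuron's top partner, and check the compression on held-out recordings.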